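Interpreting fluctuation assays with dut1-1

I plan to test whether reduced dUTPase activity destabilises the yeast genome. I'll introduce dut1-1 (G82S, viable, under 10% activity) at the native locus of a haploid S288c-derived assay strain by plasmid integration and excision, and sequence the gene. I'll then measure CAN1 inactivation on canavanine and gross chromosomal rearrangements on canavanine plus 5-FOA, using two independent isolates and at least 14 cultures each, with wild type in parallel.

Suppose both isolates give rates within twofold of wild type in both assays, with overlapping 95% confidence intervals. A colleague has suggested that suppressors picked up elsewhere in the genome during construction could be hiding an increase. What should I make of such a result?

I would expect low dUTPase activity to put more uracil into DNA, where excision creates abasic sites and breaks, so a flat result deserves some thought. Sequencing DUT1 confirms the allele but says nothing about suppressors elsewhere. For those to explain the result, though, both independent isolates would need to have acquired one, and each would have to bring two different readouts back to about wild type.

That could happen if the original mutants were very sick, because strong selection can push separate isolates towards the same escape. I would then expect tiny initial colonies, faster-growing sectors or difficulty recovering the allele. The most obvious escape is loss of UNG1, which prevents uracil excision. But that leaves deaminated cytosines unrepaired and itself raises CAN1 mutation severalfold, so it fits poorly with a normal rate. A suppressor that lowers dUTP production could be quieter, but without signs of growth selection I think two such events are unlikely.

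I also wonder how much the assays could miss. Spontaneous rearrangements are very rare, so 14 cultures may give wide intervals, particularly if many yield no colonies. That could hide a small increase, but with adequately sized cultures it should not hide one of tenfold or more. Meanwhile, a simple explanation is available: residual enzyme may keep dUTP low relative to a normal dTTP pool, and repair may handle the extra uracil accurately.

I would therefore take the result at face value and report that dut1-1 causes no substantial increase in CAN1 mutation or rearrangement in this background under these conditions, giving the rate ratios and their confidence limits. I would not extend that to normal uracil levels in DNA or to more severe dUTPase loss. Only if the isolates were hard to recover or improved on passage would I backcross them and assay fresh dut1-1 spores before drawing that conclusion.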